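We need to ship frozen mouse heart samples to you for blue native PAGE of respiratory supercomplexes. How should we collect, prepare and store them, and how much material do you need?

I'm an AI and can't receive samples, so confirm the details with the lab running your gels, but the usual requirement is 30 to 50 mg of snap-frozen ventricle per mouse. An adult heart weighs roughly 100 to 150 mg, so half is plenty. Each lane takes about 20 to 50 µg of mitochondrial protein, and 10 to 20 mg of tissue can suffice if material is scarce. Aim for four to six mice per group.

Use the same euthanasia method throughout and remove the heart immediately. Rinse out the blood in ice-cold PBS, trim off the atria and fat, and blot dry. Cut the same ventricular region from each animal into two or three pieces, weigh them quickly, and freeze them in liquid nitrogen, ideally within two minutes of excision. Use separate, prelabelled cryovials with no buffer, fixative or RNAlater.

Store them at −80°C, where they keep for many months, and never let them thaw, since repeated freezing and thawing damages supercomplexes. Ship overnight early in the week, with the vials boxed and buried in enough dry ice for at least three days, usually 5 to 10 kg. Keep one piece from each heart in case the shipment goes astray.

Frozen tissue is the simplest option and works well for blue native PAGE and in-gel activity assays. If you also want coupled respiration measurements, isolate mitochondria from fresh hearts, measure respiration that day, and freeze the remainder as pellets of 100 to 200 µg protein. Either way, leave solubilisation to the receiving lab, typically with 4 to 8 g of digitonin per gram of protein, because the ratio affects the band pattern.

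Include a sample list with weights, age, sex, genotype and substrain. Background matters because C57BL/6 and BALB/c mice carry a short form of COX7A2L (SCAF1) that alters complex IV-containing supercomplexes, so littermates are your best controls.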